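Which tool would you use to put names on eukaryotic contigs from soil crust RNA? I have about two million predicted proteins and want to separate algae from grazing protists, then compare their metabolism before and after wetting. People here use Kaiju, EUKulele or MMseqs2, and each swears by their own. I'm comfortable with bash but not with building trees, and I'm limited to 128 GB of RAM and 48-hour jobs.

I'd use MMseqs2 taxonomy, which takes proteins directly, gives lowest common ancestor assignments without trees, and can be held within your memory limit. EUKulele is easier if you want ready-made summaries, but its usual databases lean marine, and Kaiju is better suited to a quick look at reads.

The database matters more than the tool. Use EukProt plus representative bacteria, especially cyanobacteria, and make sure fungi, mosses and soil algae are well covered. Attaching taxonomy IDs is the fiddly part, so start with the downloadable UniRef90 if that stalls you, accepting poorer protist coverage.

Cluster your proteins at 95% identity, then run with --lca-mode 3, --tax-lineage 1, -s 5.7 and --split-memory-limit 90G. Time a batch of 100,000 first and size your job array from that, leaving plenty of scratch space.

Assign feeding modes at the deepest rank you trust. Green algae and diatoms can go in as algae, and ciliates, Amoebozoa and most Cercozoa as grazers, but keep chrysophytes and euglenids separate because they include both. Leave vague assignments unclassified.

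For metabolism, annotate with eggNOG-mapper, quantify with Salmon, and sum counts by group and KEGG orthologue. Run DESeq2 separately for each group, or a general awakening of the algae after wetting will look like a shutdown in the grazers. Reference gaps can look like unexpressed genes, though this may matter little for such broad groups. If a conclusion rests on a missing pathway or a single species, check that it holds when you repeat the assignment with a second database.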